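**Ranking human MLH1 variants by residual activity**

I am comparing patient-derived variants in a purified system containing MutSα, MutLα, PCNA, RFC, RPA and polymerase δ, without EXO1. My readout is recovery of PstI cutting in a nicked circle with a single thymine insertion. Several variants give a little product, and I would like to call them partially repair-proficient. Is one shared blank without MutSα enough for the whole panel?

**Best answer**

No. Give each variant its own blank, with polymerase left out and everything else, including MutSα, left in.

A variant that merely incises DNA can look as though it supports repair. PstI cuts the insertion-free strand of your uncorrected site, and a MutLα nick a few bases away on the other strand finishes the break. Your variants may nick at different rates, so their backgrounds may differ too.

Linearize and PstI-digest each pair, express the fragments as a percentage of fragments plus full-length linear DNA, and rank by complete minus blank. Publish the raw numbers alongside this estimate. The artifact is known from manganese-stimulated yeast Mlh1-Pms1, so its size in your system is uncertain. Any blank signal caused by incision should disappear with nuclease-dead MutLα.

Your proposed blank loses the incisions and may also free polymerase δ to displace strands, so don't subtract it. For mispair dependence, use the human counterpart of binding-defective yeast Msh2-Msh6(F337A). Human MutSα does not necessarily suppress displacement. More displacement without MutSα than with the mutant would show that yours does.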